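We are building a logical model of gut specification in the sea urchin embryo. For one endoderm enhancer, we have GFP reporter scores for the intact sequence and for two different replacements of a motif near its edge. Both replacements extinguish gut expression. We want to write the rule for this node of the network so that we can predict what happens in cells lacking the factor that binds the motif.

Start from how a dark embryo can arise. Let A be the motif, N its neighborhood and B the remaining enhancer. A substitution measures B attached to N and a damaged A. At least three mechanisms make that combination silent.

1. B needs activation from A.
2. B can work alone, but a damaged complex on A and N disables it.
3. B can work alone, but N recruits a repressor that activation from A normally offsets.

Every substitution can give the same result under all three. Additional substitutions guard against newly created binding sites, but cannot justify writing "A is required" into the model.

The predictions diverge when A and N are removed together. The first mechanism predicts loss, while the others predict expression. This makes truncation past the neighborhood the key comparison. Use two nested endpoints, because cutting into B can remove other inputs. Deleting A alone may merely damage the complex again. Assay the truncations beside the wild type and two full-motif substitutions that preserve spacing, recording expressing embryos over all transgenic embryos, plus pattern and strength by tissue.

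If truncation preserves expression, separate the remaining mechanisms. Disruption depends on context, so reorienting the damaged region may release B. Invert roughly 50–80 bp with and without the substitution, then repeat at other breakpoints to control for junctions. Expression from both versions supports mechanism 2.

Mechanism 3 predicts that disabling the repressor will raise or restore expression. Therefore mutate neighboring sites alone and with the substitution before dropping the activating link, especially when inversion gives no rescue.

Write a provisional required input if truncation also fails, remembering that it removed N too. Write opposing inputs if a repressor emerges, and leave the factor's necessity unresolved if inversion rescues. Mechanism 2 is inferred from very limited evidence and may not apply to loosely organized enhancers. Extending any rule to long-range regulation requires endogenous editing.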